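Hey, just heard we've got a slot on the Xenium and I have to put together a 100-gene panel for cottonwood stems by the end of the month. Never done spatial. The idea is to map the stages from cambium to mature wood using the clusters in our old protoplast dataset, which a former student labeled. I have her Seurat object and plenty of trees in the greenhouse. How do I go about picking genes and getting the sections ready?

Start by checking the student's labels and cutting practice sections this week, since the panel is fixed once ordered. Ask the facility now about custom design lead time, and match your gene IDs to the genome version you submit.

- Check the clusters against known poplar markers: ANT, PXY and WOX4 for cambium, expansins for expansion, CESA4, CESA7 and CESA8 for secondary walls, and XCP1 and XCP2 for vessel maturation. Distrust clusters defined by wound or stress genes, which protoplasting induces.

- If she peeled the stems, most cambium probably left with the bark, and a "cambium" cluster may be rays, which can also express PXY and WOX4. This may not hold everywhere, so check it for photosynthesis genes, which suggest rays, and against microdissected poplar ray, fiber and vessel transcriptomes.

- Allocate roughly 60 genes to cluster markers, 25 to established markers including phloem and rays, and 15 to late stages, which protoplasts capture poorly. AspWood's cryosection profiles help fill that gap and check stage order.

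- Favor specific, moderately expressed genes, with several per stage. Very abundant transcripts crowd the image, and poplar's close duplicates may be indistinguishable to probes.

- Try fresh frozen first. Embed 5 mm lengths of young woody internodes in OCT, freeze immediately, and cut 10 µm cross sections at about minus 20 °C. If the cambium tears, switch to formaldehyde fixation and paraffin at 5 µm, which preserves anatomy better at some cost in RNA quality.

Use actively growing trees, and have the facility check RNA quality, section adhesion and lignin autofluorescence before the real run. Expect little signal in mature wood outside the rays, because its vessels and most fibers are dead.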